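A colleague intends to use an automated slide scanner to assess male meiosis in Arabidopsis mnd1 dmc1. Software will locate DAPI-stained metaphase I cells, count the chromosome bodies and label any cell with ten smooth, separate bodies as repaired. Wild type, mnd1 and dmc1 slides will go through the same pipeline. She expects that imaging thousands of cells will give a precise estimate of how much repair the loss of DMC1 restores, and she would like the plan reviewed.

The scanner is being aimed at the wrong stage for this question. In these double-mutant anthers, a large minority of first-division cells show ten seemingly whole univalents, while the others have links or fragments. After sister chromatids part in the second division, almost every cell has fragments. The software would thus label many cells as repaired that will end up broken, and thousands of images would only make the overestimate more precise.

She should have the scanner collect anaphase II cells and score them for fragments and chromatid links. Metaphase II should be left out of this count, because sisters are still joined then. Her three controls should stay. The rule based on counting bodies needs replacing, since randomly segregating univalents give unequal groups of whole chromosomes without any breakage. The dmc1 slides will show whether the software confuses the two.

The metaphase I output can be kept under the label "apparently intact". If it improves while nearly all anaphase II cells are fragmented, she should report a milder first division with repair still defective.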